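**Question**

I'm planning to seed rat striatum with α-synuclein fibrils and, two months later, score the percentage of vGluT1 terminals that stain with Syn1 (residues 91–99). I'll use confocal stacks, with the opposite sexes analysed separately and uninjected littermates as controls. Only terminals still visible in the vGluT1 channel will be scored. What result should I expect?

**Best answer**

People will mention terminal death, but vanished terminals won't enter your percentage.

The difficulty is that you're inferring amount from one binding site on a protein that is changing its physical state. Anything that obstructs the site reads as absence. Amyloid-beta grown with an amphipol polymer can form abundant fibrils that barely light up the dye thioflavin T, possibly because polymer blocks its binding grooves.

Your obstruction would be aggregation itself, since Syn1 binds at the fibril core's edge. Expect fewer positives, and suspect that the drop overstates emptying, although the limited evidence comes from mouse amygdala.

To separate a hidden epitope from lost protein, stain adjacent sections with a C-terminal antibody (130–140). Fix each threshold from its own negative control, and compare intensities before counts. Real depletion should dim both stains. If many more terminals stay positive at the C-terminus, don't call the Syn1 negatives empty.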